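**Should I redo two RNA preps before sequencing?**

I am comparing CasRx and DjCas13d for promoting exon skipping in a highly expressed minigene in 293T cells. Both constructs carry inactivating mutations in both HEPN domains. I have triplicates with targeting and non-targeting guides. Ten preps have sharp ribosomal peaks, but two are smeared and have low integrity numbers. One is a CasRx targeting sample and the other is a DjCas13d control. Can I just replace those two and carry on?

Yes, replace them and carry on.

Ribosomal traces become misleading when people use them to decide which active Cas13d ortholog causes less collateral cleavage. One nuclease can spare rRNA while upsetting hundreds of genes, and a cleaner one can nick it. That comparison needs an untargeted fluorescent reporter, measured with targeting and control guides.

Your proteins have both HEPN domains inactivated, however. They bind RNA but lack the activity responsible for target and collateral cleavage, so your traces have their everyday meaning as a check on sample quality. Smearing in scattered preps, including a control, points to RNase contamination, slow harvesting or an unhealthy well.

Re-extract from spare material if you have it. Otherwise, repeat those transfections alongside their matched comparison wells, so that you can account for batch. Lyse promptly, use fresh RNase-free reagents and apply your sequencing facility's normal integrity cutoff. Then compare the two proteins by the change in exon inclusion relative to each one's non-targeting control, as you intended.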